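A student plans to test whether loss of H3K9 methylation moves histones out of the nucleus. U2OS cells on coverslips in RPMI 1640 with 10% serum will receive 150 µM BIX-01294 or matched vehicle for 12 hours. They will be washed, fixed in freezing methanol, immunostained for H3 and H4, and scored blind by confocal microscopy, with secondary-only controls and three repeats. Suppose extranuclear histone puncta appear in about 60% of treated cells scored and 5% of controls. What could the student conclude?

The dose needs comparing with the drug's working range. BIX-01294 lowers cellular H3K9me2 at a few micromolar and commonly becomes toxic at around 10 µM. At 150 µM, it is roughly 30 times a usual dose, so extra drug adds little G9a/GLP inhibition and much off-target activity. It is also a lipophilic weak base that accumulates in lysosomes. One millilitre supplies 150 nmol, while 100,000 cells occupy roughly 0.3 µl, so uptake of just 1% would give an average intracellular concentration near 5 mM. Binding to 10% serum is unlikely to offset such an excess.

The rates also compete. Inhibiting the enzyme does not remove existing methyl marks, which decline through demethylation, histone turnover and replication, usually over one to several days. Twelve hours is about half a U2OS cell cycle or less, so H3K9me2 loss would be partial, with much H3K9me3 remaining. Lysosomal and membrane damage at this dose can develop within hours. Most cells will probably be dead, dying or detached before the intended change is complete, and dying cells can displace histones through nuclear rupture and fragmentation.

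Washing then removes the detached cells, so the 60% describes whatever remains on the coverslip, compared with a largely intact control population. Blind scoring and secondary-only controls cannot expose this, because the puncta may contain real histones.

The student could conclude only that the cells remaining after a probably lethal exposure often contain extranuclear histone staining. Cytotoxic damage is the likeliest explanation, and the result would not show that loss of H3K9 methylation exports histones. A better test would use roughly 1 to 5 µM over one to three days, measuring H3K9me2, cell retention, viability and lamin integrity. Puncta should then be sought in healthy cells and reproduced with a more selective inhibitor, such as UNC0642, or G9a/GLP depletion.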